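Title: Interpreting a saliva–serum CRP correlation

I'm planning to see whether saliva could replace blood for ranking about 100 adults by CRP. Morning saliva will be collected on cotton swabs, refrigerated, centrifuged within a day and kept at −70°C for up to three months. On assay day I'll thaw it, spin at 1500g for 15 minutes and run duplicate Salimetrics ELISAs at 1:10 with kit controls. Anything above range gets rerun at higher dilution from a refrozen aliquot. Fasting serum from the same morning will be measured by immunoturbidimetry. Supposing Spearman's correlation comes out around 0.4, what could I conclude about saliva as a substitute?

Let's start with what the plate sees: CRP captured and detected by antibodies. That includes CRP arriving from blood through gum fluid or minor bleeding, diluted by a variable saliva flow. If saliva carried no information about serum, we'd expect a correlation within roughly 0.2 of zero. At 0.4, we have a real relationship.

Could freezing be hiding a much better one? We'd need losses that differ severalfold between people, since uniform loss leaves ranks unchanged. CRP is a robust protein, and three months at −70°C with one thaw is mild treatment. Only the over-range samples get a second thaw, and a modest loss would leave them near the top. We can dismiss that explanation.

Gum leakage and morning flow are more plausible sources of large scatter, with cotton recovery perhaps adding some. But these belong to the saliva test as we'd actually use it, so they count against its performance.

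We can therefore conclude that morning saliva, collected this way, tracks serum CRP modestly and is a poor substitute for ranking individuals. The 95% interval is roughly 0.2 to 0.55, and only about 16% of rank variance is shared. Roughly a third of people would land on the wrong side of the median, so we should keep the blood test.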